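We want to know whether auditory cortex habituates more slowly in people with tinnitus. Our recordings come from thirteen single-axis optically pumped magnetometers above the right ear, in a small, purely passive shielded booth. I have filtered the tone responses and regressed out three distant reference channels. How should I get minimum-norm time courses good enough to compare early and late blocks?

Splitting trials into blocks leaves each average more exposed to interference, and plenty can remain after regression in such a booth. Settle the cleaning before testing habituation.

Drop faulty channels, then try first-order homogeneous field correction. With the n remaining unit orientations as rows of N, form M = I − N pinv(N). Apply M to the recordings and the forward model, and whiten at rank n − 3.

The tone response may come out half as tall, because part of it is uniform across your patch. That alone is no reason to retreat, since the interference can fall much further and the localisation can improve.

Run an uncorrected copy with matching channels and trials. Pooling blocks and ignoring diagnosis, calculate |peak mean − baseline mean| / baseline standard deviation at sensor and source levels. Adopt the correction if this improves across listeners and the maximum is credible for auditory cortex, then extract your blockwise time courses.

Experience with such arrays is limited, and in a magnetically quiet booth the uncorrected copy could win.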